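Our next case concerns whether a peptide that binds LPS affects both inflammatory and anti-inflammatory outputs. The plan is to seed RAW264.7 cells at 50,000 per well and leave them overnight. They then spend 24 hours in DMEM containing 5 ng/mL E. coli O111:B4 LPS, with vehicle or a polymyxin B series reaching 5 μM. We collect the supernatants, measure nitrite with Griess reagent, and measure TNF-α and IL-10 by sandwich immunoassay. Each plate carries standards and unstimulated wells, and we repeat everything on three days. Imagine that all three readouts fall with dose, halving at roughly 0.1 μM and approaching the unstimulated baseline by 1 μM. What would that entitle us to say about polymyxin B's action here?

We first notice that IL-10 falls alongside TNF-α and nitrite. A compound that steered macrophages toward an anti-inflammatory state would be expected to spare or raise IL-10. Three outputs declining over the same concentrations point instead to a shared early step.

Dead cells would also stop making all three, so we should ask whether toxicity is plausible. It would require nearly all the cells to be disabled at 1 μM, or roughly 1.3 μg/mL. Yet polymyxin B is routinely used on macrophages at around 10 μg/mL, and injury to mammalian cells generally takes tens of micromolar or more. Our half-maximal effect occurs at least a hundredfold below that, so cell damage is not a credible explanation.

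Neutralization fits the amounts well. Taking a rough molecular mass of 10 kDa, we have about 0.5 nM LPS, so even 0.1 μM peptide is a large excess. Polymyxin B binds lipid A, the part of LPS that TLR4–MD-2 recognizes, and masking it should return every induced output toward the unstimulated level, as we see. The assignment of mechanism draws on that known binding, since our assays measure only the downstream response.

We can say that polymyxin B blocks both the inflammatory and the anti-inflammatory responses measured here, with half-maximal inhibition near 0.1 μM and nearly complete inhibition by 1 μM, as expected if it neutralizes LPS before the cells can respond.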